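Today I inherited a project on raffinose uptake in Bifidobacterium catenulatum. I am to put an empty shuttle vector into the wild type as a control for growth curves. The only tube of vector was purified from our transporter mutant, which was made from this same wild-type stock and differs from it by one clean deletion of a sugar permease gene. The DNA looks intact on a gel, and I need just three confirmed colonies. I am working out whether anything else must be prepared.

The donor is the recipient minus one permease, so its methylation genes are unchanged. This vector should already bear the wild type's protective pattern.

Had it come from an unrelated strain, even another B. catenulatum, mismatched methylation could have made it worse than unmethylated DNA, and I would have remade it in dam⁻ dcm⁻ E. coli. Here that would only discard protection.

I will electroporate 250 ng from this tube into 100 µL of cells, include a no-DNA control, select as usual, and confirm three colonies.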